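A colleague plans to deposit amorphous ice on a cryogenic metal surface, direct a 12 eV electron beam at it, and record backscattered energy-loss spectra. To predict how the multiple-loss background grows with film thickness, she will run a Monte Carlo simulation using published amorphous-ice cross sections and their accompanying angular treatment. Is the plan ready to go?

Borrowing ice cross sections is customary, and its weakness appears in liquid water, where slow electrons travel farther than radiolysis implies. Constant scaling leaves low and high energies poorly fitted. Liquid-derived elastic paths with matching angles are the better start there, although labs' results differ and both sets need checking in one's own code.

Her target, however, is amorphous ice. These cross sections come from that material in this geometry, and they reproduce such spectra. She should enter her thicknesses, tally backscattered electrons by energy loss, and proceed with the ice data.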